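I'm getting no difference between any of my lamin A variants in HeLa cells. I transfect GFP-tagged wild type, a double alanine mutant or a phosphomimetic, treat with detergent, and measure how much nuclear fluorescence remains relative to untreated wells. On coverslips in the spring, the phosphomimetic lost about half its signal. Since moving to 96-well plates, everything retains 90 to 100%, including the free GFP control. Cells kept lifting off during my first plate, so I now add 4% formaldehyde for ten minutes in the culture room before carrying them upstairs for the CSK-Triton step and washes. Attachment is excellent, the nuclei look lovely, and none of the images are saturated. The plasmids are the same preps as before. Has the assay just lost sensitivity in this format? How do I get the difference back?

The formaldehyde is almost certainly the cause. Fixing before CSK-Triton crosslinks the proteins in place, so the detergent can no longer remove them. Free GFP should wash out almost completely, and its retention shows that extraction has failed. The fixed plates can't be rescued, but the format should be fine.

Carry the cells upstairs alive, or take the buffers to the culture room. Rinse gently with PBS containing calcium and magnesium, extract using your spring conditions (typically 0.5% Triton in cold CSK for two to five minutes), and only then fix in 4% formaldehyde for ten minutes.

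To stop the lifting, coat the wells with poly-D-lysine or fibronectin and aim for 70 to 80% confluence. Pipette slowly against the wall, avoid the vacuum aspirator, and skip washes between extraction and fixation, when cells are most fragile. Simply adding an equal volume of 8% formaldehyde to the extraction buffer works well.

First try a few wells of free GFP, wild type and phosphomimetic at one, three and five minutes, alongside untreated wells. Pick the time that leaves under about 10% of free GFP and best separates the lamins. Segment nuclei on a DNA stain so that dim ones still count. If cells keep lifting, drop to 0.1 to 0.2% Triton or return to coverslips in a 24-well plate.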